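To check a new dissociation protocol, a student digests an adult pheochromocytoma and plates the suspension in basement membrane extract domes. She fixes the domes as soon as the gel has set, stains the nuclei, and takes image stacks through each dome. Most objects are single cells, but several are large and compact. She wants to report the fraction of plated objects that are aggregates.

Question 1. When can imaging only the dome mislead?

It can mislead after about two weeks of culture, when organoids may emerge outside. Later, an internal web may contract into a cluster resembling an organoid.

Question 2. Does that apply here?

It does not, because fixation immediately after setting left no time for migration or contraction. The compact objects were plated that way.

Question 3. How should she proceed?

She should use her dome stacks, define aggregates consistently, count each object once, and divide aggregates by all objects counted.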